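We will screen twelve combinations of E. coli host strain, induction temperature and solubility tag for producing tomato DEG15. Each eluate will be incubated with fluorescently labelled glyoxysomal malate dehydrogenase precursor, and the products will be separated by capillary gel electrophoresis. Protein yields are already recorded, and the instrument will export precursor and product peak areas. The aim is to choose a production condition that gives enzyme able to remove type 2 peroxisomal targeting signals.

**Primary endpoint.** We will add labelled thiolase and glyoxysomal citrate synthase precursors. A condition qualifies only when both give discrete peaks that match mature standards and are missing from buffer and inactive-enzyme runs. Malate dehydrogenase will not enter the ranking. General proteolysis also converts it to mature size, so ranking on it could select the least specific enzyme.

**Measurements.** Fresh, gel-checked enzyme and cleared substrate, 10 µL each, will react at 30°C for three hours and overnight. One arm will contain 2 mM calcium plus calmodulin, and the other 2.5 mM EDTA/EGTA. Suppression by chelators will count as supporting evidence.

**If nothing qualifies.** All twelve conditions may fail despite calcium and calmodulin. We will then name no winner and move functional work to complementation of a deg15 knockout, read by immunoblotting.

**Limitations.** Experience is confined to one bacterial expression system, so some of our conditions might succeed. Because the assay is unvalidated, we will seek plant-derived dimer to verify that the labelled substrates can be cut and to set peak-area thresholds.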